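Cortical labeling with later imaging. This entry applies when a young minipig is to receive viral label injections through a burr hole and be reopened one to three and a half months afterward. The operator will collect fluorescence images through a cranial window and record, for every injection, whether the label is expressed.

1. Inject toward the midline side of the opening, avoiding the sagittal sinus and cortical vessels. Lateral sites end up under bone while medial sites stay visible, so spreading injections risks false negatives. Observations are limited, and neither the cause nor a safe margin is established.

2. Map every site against the vessels, so that it can be found without a signal. The effect is known in Yucatans injected at about five months over the rostral gyrus. In other breeds or locations, use the map to check.

3. Fit a revisable window that keeps dura from adhering to cortex, since you may need to enlarge the hole. Confirm that bleeding has stopped before closing, because placement can tear veins.

4. At reopening, locate each site first. If bone covers it, extend the hole, resecure the window and then check fluorescence.

5. If an exposed site is dark, look for an opaque membrane, which sometimes forms beneath the window. Remove any you find and replace the window.

6. Record failed expression only for a site in clear view.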